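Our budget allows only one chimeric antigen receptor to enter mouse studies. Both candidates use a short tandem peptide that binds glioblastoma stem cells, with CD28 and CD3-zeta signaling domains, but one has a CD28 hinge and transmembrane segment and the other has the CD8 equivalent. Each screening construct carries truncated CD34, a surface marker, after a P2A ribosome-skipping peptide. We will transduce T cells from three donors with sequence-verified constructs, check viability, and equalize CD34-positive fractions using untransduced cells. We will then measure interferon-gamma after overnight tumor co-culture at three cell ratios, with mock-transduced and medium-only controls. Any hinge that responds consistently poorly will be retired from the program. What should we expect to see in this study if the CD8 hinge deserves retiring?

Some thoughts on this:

A poor CD8 hinge should give less tumor-induced interferon-gamma than the CD28 version across ratios and donors, but I need to consider what else could produce that pattern. Unequal transduction or sick cells could, although matching CD34 fractions and checking viability largely remove those explanations. Adding different numbers of untransduced cells is harmless, since both final mixtures contain the same proportion of them.

The CD28 version might also signal more without antigen and so look stronger. That would appear in the medium-only wells, while mock-transduced cells would reveal donor reactivity against the tumor. Neither should mislead the comparison.

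What does matching CD34 actually guarantee, though? Ribosome skipping yields two separate proteins, so surface CD34 shows that the receptor was translated. After that, each protein folds, travels and turns over independently. The receptor could be retained in the endoplasmic reticulum or degraded while CD34 looks perfectly normal. Hinge and transmembrane segments influence exactly those steps, and a short tandem peptide joined to a new hinge might be clipped or poorly displayed. Sequence verification would not detect this. Because the defect would belong to the construct, it would repeat in all three donors and at every ratio, looking just like consistent signaling failure. That might justify passing over this particular construct, but it risks retiring a useful hinge over a repairable junction.

I would therefore stain intact cells for the receptor itself before co-culture, using a reagent against the shared peptide or an identical extracellular tag. If the CD8 hinge deserves retiring, you should see comparable surface receptor on CD34-positive cells, yet consistently weaker interferon-gamma above background, while the CD28 version responds well. If its receptor is scarce or absent, the result indicates an expression problem and leaves hinge function unresolved. I cannot say which outcome is likelier, but I am quite sure CD34 alone cannot distinguish them.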